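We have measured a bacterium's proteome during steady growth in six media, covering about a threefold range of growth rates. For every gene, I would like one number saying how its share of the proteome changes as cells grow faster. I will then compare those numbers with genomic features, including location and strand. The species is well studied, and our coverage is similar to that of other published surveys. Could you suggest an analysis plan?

All six of your conditions come from one study, so every slope will inherit that study's errors and choice of media. Many genes could change sign in another laboratory's data, enough to conceal or invert a genomic trend. Treat your survey as one contribution to a consensus.

Gather all wild-type, steady-state datasets covering at least a twofold range of growth rates, aiming for dozens of conditions altogether. Match gene identifiers and express abundances as copy fractions. In each dataset separately, regress ln(fraction) on growth rate, saving the slope k and standard error SE. For genes present in most datasets, calculate Σ(k/SE²)/Σ(1/SE²), making sure that no small dataset dominates through accidentally tiny errors.

Compare this value with your features, and show each dataset's own trend and the sign agreement alongside it. Then rebuild the consensus from about 100 random subsets of conditions at each of several sizes. A correlation still strengthening at full size is probably underestimated. The result describes an average over environments, which may differ from the response to any particular limitation.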